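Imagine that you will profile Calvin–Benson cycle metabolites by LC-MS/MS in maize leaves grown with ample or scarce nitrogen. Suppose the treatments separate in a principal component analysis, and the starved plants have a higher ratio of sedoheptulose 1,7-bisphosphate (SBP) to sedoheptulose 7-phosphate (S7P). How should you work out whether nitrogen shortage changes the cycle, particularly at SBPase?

**Why might the ratio mislead?** Much of maize's measured SBP can stay unlabelled in ¹³CO₂, so even accurate totals can overstate the photosynthetically active pool.

**How do you test the separation?** Delete the SBP column, repeat the analysis, and trust the patterns found both times.

**What does the SBPase claim require?** Feed ¹³CO₂ to about three leaves per treatment, freeze-clamping in the light at 30 and 60 minutes. Use total SBP only if it labels like S7P and ribulose 1,5-bisphosphate. Until you have checked, call the claim unvalidated.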